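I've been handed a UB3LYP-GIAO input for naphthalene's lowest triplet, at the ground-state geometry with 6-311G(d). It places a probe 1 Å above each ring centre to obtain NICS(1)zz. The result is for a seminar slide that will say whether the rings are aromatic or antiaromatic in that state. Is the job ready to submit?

Everything here rests on one approximation, and a well-converged number can shift a long way under another. That changes a classification only if the shift can carry the value across a boundary.

The shift is real in this case. UB3LYP makes small acene triplets look about 10–30 ppm more antiaromatic than full π-space CASSCF does, even with negligible spin contamination. For a ring near zero, such as anthracene's outer one, I'd want CASSCF-GIAO, or failing that a UHF comparison.

But the slide needs only a label, and triplet naphthalene is nowhere near the boundary. Take away 30 ppm and its rings are still strongly positive, so extra methods couldn't change my answer. I'll submit the input as written, read −σzz from the orbital contribution, and use its sign for the slide.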